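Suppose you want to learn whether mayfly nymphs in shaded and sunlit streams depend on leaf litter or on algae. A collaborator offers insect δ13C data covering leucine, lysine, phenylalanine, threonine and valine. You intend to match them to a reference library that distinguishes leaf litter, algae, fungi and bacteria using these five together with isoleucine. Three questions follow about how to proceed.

1. Why not keep the shared five and trust the published separation?

One omission can blur sources. In one phytoplankton library, diatoms and prasinophytes overlap without isoleucine, which possibly carries their distinguishing signal.

2. How do you check your own sources?

Fit the library on six, then five, subtracting each sample's mean across the panel used. Compare cross-validated litter–algae errors, which overall accuracy can hide.

3. What do you decide?

Assign sources if litter and algae stay distinct. Otherwise, obtain isoleucine, or compare each centred amino acid between shaded and sunlit streams without naming foods.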